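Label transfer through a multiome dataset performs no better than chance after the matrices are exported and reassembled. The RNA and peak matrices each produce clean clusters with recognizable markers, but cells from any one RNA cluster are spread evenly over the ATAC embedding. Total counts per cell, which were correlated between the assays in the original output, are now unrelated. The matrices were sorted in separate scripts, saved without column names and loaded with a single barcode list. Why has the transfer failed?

The RNA and ATAC profiles have almost certainly been paired with the wrong cells. Sorting the matrices separately put their columns in different orders, and applying one barcode list hid the mismatch. Each assay still clusters because its profiles are intact, but the bridge now links one cell's RNA to another's chromatin. That also explains the lost correlation in total counts.

- Reload the original output, such as the combined filtered_feature_bc_matrix.h5 file, with its barcodes attached. Subset and order both matrices by barcode name, adding sample prefixes if runs were merged.
- If the original is unavailable, reconstruct each column order from the sorting scripts and their inputs, or regenerate the matrices from the reads. Matching the current names won't help, because at least one set is wrong.
- Confirm the repair by comparing each barcode's RNA and ATAC totals with the original values. The correlation should return, and RNA clusters should occupy distinct regions of the ATAC embedding.

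Then rebuild the bridge and rerun the transfer, along with any joint embedding or peak-to-gene links made from the scrambled object. In future, export each matrix with its own barcodes, or keep both in one RDS or h5mu file.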